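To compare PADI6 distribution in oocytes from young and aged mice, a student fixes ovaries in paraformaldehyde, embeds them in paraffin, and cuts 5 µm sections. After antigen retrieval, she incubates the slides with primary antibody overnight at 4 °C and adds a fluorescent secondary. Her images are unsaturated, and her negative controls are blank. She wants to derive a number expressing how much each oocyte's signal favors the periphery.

Fluorescence reflects local antigen, antibody access, and detector gain. With equal access, dividing background-subtracted cortical intensity by interior intensity cancels the shared factors and estimates enrichment.

In paraformaldehyde-fixed whole mounts, overnight staining or waiting can inflate this ratio for lattice proteins, which calls for prompt one-hour staining. Labs disagree on that effect, so whole-mount users should check prompt against delayed samples.

These oocytes, however, were embedded and sectioned, exposing cortex and interior alike. She can keep her overnight incubation, calculate the ratio outside the nucleus, and compare ages as usual.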